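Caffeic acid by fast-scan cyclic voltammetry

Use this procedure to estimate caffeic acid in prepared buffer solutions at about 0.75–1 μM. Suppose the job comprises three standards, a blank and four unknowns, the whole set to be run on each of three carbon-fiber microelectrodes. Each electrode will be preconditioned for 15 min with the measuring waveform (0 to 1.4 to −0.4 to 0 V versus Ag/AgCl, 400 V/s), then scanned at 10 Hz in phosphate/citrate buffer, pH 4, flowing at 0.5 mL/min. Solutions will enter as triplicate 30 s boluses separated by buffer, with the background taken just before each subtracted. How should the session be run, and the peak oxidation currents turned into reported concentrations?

Background-subtracted peak oxidation current should be approximately linear with concentration over this narrow range, so calibrate each electrode separately and read its unknowns from that line. Prepare fresh standards in the running buffer that bracket the samples, for example 0.5, 0.9 and 1.25 μM. After preconditioning, inject the blank, standards and unknowns in triplicate, letting the signal return to baseline each time. Read the oxidation peak at the same point in each bolus and average the triplicates.

This would fail if sensitivity changed appreciably between standards and unknowns, through adsorbed caffeic acid, oxidation products or wear from scanning. However, each electrode sees only 24 injections, which is 12 min of exposure in a session of roughly 30–60 min. Concentrations are around one micromolar, and pH 4 slows the quinone reactions that form films. Scanning to 1.4 V continually renews the carbon surface, preconditioning takes up most of the initial change in response, and etching is slight over an hour. Drift is therefore unlikely to affect these estimates, and one calibration per electrode holds for the session.

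Fit mean current against concentration for the standards, checking that the blank shows no caffeic acid peak. Calculate each unknown as (mean current − intercept)/slope using that electrode's fit. Report the mean and standard deviation of the three electrodes' concentrations, in μM, with n = 3.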